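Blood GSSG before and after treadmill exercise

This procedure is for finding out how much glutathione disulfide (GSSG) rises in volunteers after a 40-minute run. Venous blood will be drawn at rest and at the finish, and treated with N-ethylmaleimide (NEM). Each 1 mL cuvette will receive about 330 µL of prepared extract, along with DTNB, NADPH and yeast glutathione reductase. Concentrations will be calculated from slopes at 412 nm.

1. Dilute fresh blood tenfold in hypotonic buffer, immediately adding NEM to about 2 mM. Allow two minutes, so that reduced glutathione is blocked before it can oxidize.
2. Add 5 µL of 60% trichloroacetic acid per 150 µL and centrifuge. Do not substitute perchloric, sulfosalicylic or metaphosphoric acid, which slow cycling far more even when neutralized.
3. **Remove NEM with octanol.** Shake 150 µL of supernatant with 750 µL for two minutes, spin for 30 seconds and discard the upper phase. Perform three extractions, without evaporation. Octanol preserves nearly the full rate. The customary dichloromethane loses about half in neutralized standards, and chloroform and ethyl acetate lose more. Resting samples, with little GSSG, can least afford such a loss.
4. Transfer the aqueous phase into 350 µL of 0.2 M phosphate, pH 7.4, with 5 µL of 2 M Tris base, to neutralize it for the enzyme.
5. Unextracted standards cannot account for slowing introduced during preparation, so take all standards through steps 1 to 4 and calculate concentrations from that curve.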